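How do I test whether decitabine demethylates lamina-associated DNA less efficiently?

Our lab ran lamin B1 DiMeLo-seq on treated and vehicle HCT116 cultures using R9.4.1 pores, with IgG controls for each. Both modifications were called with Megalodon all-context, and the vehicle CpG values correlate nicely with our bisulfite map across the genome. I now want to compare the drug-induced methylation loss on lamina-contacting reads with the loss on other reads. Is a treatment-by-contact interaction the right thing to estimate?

It is, but redo the CpG calls first. Your contacting reads are by definition rich in 6mA, which changes the pore signal and makes that model much worse at distinguishing methylated from unmethylated CpGs. An equal biological loss could then look unequal between read classes. A good overall correlation can coexist with poor calls in labelled domains.

Use Nanopolish or nanoHiMe for the CpGs. Both use hidden Markov models that withstand added 6mA, even though Nanopolish does not model it. Let M count calls with log-likelihood ratio ≥ 1.5 and U count those ≤ −1.5, and calculate methylation as M/(M + U).

Assign contact from a separate nanoHiMe pass for 6mA, using windows about 50 bp wide. A cutoff of 32 is a strict first choice, to be adjusted using IgG. Combine the tables by read ID and location, then estimate your interaction across replicate cultures.

Also split the bisulfite comparison into lamina domains and everything else, and inspect the mean signed difference in each. The direction of Megalodon's error is not established, so do not apply an assumed correction.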